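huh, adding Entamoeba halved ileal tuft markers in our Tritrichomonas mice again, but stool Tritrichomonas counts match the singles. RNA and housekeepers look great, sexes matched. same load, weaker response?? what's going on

My best bet is that the load isn't the same. Entamoeba can lower cecal Tritrichomonas while stool counts hold steady, possibly because shedding underrepresents protists in mucus, and cecal load tracks ileal tuft markers better. Since it has repeated with good RNA, I'd take the effect seriously.

- Check cecal load first, using species-specific qPCR on about 150 mg of weighed contents, bead-beaten and extracted together. Ileal contents give erratic results. Plot each mouse's tuft markers against cecal copies. Groups sharing one line support lower load as the explanation, without proving it. A gap at comparable loads suggests something more.
- If load doesn't explain it, there may be less succinate per protist, or more consumption by an altered microbiota. Succinate drives this tuft response, so measure it in snap-frozen ileal contents. Cecal succinate can stay high despite a weaker response.
- If succinate matches too, the host may be less responsive. Give 100 to 150 mM succinate in drinking water for a week to mice with and without Entamoeba. A blunted response points to host suppression, and ILC2 numbers and Il13 would help locate it. This dose could mask partial suppression.

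Also count DCLK1-positive cells in sections to see whether you have fewer tuft cells or just less transcript. Sample a fixed distance from the cecum, and make sure the effect holds across cages.

If your Entamoeba inoculum carries bacteria, include an amoeba-free bacterial control next time, since those passengers could be responsible.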